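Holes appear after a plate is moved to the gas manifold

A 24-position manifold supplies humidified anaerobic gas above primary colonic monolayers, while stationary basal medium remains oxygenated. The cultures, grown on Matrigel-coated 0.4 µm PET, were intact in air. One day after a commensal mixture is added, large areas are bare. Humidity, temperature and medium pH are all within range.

Suspect the culture support, which can sustain aerobic growth yet fail under anaerobic gas with bacteria. Reseed on 8 µm PET topped with dried collagen I. To make it, apply plasma, 5% aminopropyltriethoxysilane and 1% glutaraldehyde, then gel the collagen and dry it to approximately 5 µm. Rinse, disinfect and overlay with Matrigel. Changing pore size alone leaves gaps from the outset. The remedy has little evidence behind it, and none beyond two days of coculture, so verify edge-to-edge coverage with old and new supports in neighboring manifold positions.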